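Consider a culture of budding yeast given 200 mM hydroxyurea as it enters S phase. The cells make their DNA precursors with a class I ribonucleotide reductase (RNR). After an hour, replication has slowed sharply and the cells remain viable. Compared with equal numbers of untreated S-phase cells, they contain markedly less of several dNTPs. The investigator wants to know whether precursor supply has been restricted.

A nucleotide pool reflects both production and use. When a drug slows replication but leaves RNR working, as hydroxyurea can in organisms with a class II enzyme, unused dNTPs tend to accumulate. Low readings in that setting deserve suspicion, since dead cells can dilute absolute values and rising NTPs can depress dNTP/NTP ratios.

Yeast, however, depends on a class I enzyme, whose essential tyrosyl radical is quenched by hydroxyurea. Production is itself the target, so depletion is the expected outcome. The measurements also come from equal numbers of living cells, and the ordinary comparison applies.

Divide the amount of each dNTP by the number of cells extracted, then divide the treated value by the control value. Report the absolute amounts and the four fold changes, with their variation across cultures. Marked decreases in several pools, together with slow replication, support restricted supply.

Laboratories do not all find the same response for each nucleotide, so confirm the size of each decrease in a repeat culture of your own strain.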